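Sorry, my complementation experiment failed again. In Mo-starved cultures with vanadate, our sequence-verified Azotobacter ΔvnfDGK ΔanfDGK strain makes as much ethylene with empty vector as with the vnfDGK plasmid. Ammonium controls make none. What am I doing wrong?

Your complementation may be working, with the assay hiding it. When Mo-starved with vanadate, an A. vinelandii double deletion accumulates NifDK and can make as much ethylene as its parent, so the empty vector isn't a negative control. It keeps the genes for making FeV-cofactor, which NifDK plausibly accepts, though that is unproven. Azotobacter also scavenges and stores Mo so well that ordinary NifDK activity may contribute. Ammonium represses all three systems, so that control can't distinguish them.

I'd work through it in this order:

1. Move both plasmids into a strain that also lacks nifDK, maintaining it on ammonium. This is the cleanest test, because the empty vector should give no ethylene or diazotrophic growth, while a working plasmid should restore both with vanadate. You will still need low-Mo medium.

2. Meanwhile, blot for NifDK and VnfK, and compare diazotrophic growth or 15N2 uptake, which may differ despite equal ethylene. Run a strain with intact vnf genes, ideally ΔnifDK, alongside to show that your conditions allow expression. A clear increase in ethane over empty vector supports complementation, but both may give the same fraction even with a working plasmid.

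3. If that positive control makes no VnfK, reduce the Mo, which both supports Nif and represses vnf. Use plastic or acid-washed flasks and high-purity reagents, paying particular attention to the sugar and iron salts. Strip the medium by incubating Mo-starved cells in it for an hour, then centrifuging and filtering. Make three or four 1:100 transfers without Mo, keeping ammonium and plasmid selection, then wash into nitrogen-free medium with and without 1 µM vanadate, which tests whether the background needs vanadium. Assay after about eight hours and again the next morning. Don't expect stricter depletion to remove the background.

4. If the control works but your complemented strain doesn't, check plasmid retention and look for vnfD transcript or VnfK protein. Confirm that the insert has a working promoter, since the coding region alone won't be enough. If it is expressed, check whether the deletion disrupts expression of the downstream vnfENX genes, which sequencing alone wouldn't show. An unmarked, in-frame deletion is the usual fix.

I'd avoid using tungstate to suppress NifDK, since it also disturbs metal uptake and regulation and would make the comparison harder to interpret.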